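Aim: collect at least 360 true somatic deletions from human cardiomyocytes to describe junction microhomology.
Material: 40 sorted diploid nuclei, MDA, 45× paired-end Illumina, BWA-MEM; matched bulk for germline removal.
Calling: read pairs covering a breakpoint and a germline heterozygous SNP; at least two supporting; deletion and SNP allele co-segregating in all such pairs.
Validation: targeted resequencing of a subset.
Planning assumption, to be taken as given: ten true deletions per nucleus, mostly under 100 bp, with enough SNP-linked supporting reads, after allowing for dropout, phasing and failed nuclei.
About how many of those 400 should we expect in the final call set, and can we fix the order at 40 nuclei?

Getting 360 from 400 requires the remaining filters to keep 90% of true deletions. Dropout, phasing and failed nuclei are already allowed for, so I should not subtract them again, and the two-read minimum is covered. What remains is the demand that every informative pair agree.

That rule treats all reads covering a breakpoint as equally good witnesses. A read with the deletion near its middle has sequence on both sides to anchor a gap. A read crossing the junction by only a few bases may instead be clipped by BWA-MEM, or aligned without a gap as apparent reference. It still carries the linked SNP allele, so it can look like the same haplotype without the deletion, and one such read vetoes a true call. Microhomology makes this worse, because reads ending within the repeated sequence fit both alleles perfectly. The filter could therefore selectively remove the junctions I most want to describe.

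For scale, if five of 150 possible read positions were misleading, a deletion with five informative reads would survive about 84% of the time, and one with twenty about 51%. That would leave roughly 340 or 200 calls. These are illustrations, but they show that extra depth can hurt under unanimity. With ten reads, keeping 90% requires a misleading fraction of only about 1%.

Matched bulk deals with inherited deletions, and resequencing helps assess false calls, but neither recovers true ones already rejected. I would expect fewer than 400, quite plausibly well under 360, and would not fix the order at 40 yet.

I would sequence the first few nuclei and run known germline heterozygous deletions through the caller before germline subtraction, choosing adequately supported ones of similar size and a range of microhomology. Reads should be compared against both allele sequences, with ambiguous ones counted as uninformative. If retention is then nearly complete, 40 nuclei is reasonable. Otherwise, I would order 40 divided by the measured retention, about 54 at 75%, preserving the original margin.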